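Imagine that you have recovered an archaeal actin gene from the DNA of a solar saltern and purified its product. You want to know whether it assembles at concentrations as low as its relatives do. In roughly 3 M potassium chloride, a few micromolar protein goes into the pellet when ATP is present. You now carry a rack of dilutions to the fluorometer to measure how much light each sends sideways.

With muscle actin, you would expect a rise within minutes. Here you might wait all afternoon and see nothing. Being large enough to sediment does not guarantee that a small amount of polymer will scatter above background.

The remedy is to crowd the solution. Take your most concentrated sample and prepare it with and without 17.6% PEG 8000. Add 3 mM MgATP, and run ADP and no-protein controls too. You want a signal that depends on ATP, with no salt crystals. If you get that without PEG, leave it out. We think PEG works by drawing small filaments into bundles, but the evidence is limited to one protein, which is why you try it first.

Then give your dilutions three hours at 37 °C, read at ninety degrees and 315 nanometers, and check later that they have stopped changing. Subtract the PEG blank and fit a level line that turns upward. The corner is your apparent critical concentration. It may well land near the PEG-free pelleting value, but measure both, since crowding can alter assembly itself.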